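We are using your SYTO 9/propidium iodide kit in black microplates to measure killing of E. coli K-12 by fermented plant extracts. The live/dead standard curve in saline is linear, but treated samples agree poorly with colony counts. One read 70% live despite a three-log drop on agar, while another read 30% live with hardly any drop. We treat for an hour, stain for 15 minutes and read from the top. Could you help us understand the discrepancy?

The likeliest cause is extract interfering with the fluorescence, which a saline curve cannot reveal. Plant compounds can absorb light, fluoresce or bind the dyes, skewing the ratio either way.

The stain also measures membrane integrity, so your 70% sample may contain cells killed without lysis, or too acid-injured to grow, while the 30% sample may contain leaky cells that recover. Even without interference, the plate assay cannot reliably resolve killing beyond about one log.

For the next run:

1. Pellet treated cells and controls at 10,000 × g for five minutes, wash twice in 0.85% saline and match their ODs. Stain and plate from the same suspension.
2. Read cell-free extract with and without dyes to reveal background, inspecting green and red separately.
3. Add each extract to stained live/dead standards and read immediately. An instant shift, especially in the dead standard, suggests interference.
4. Compare untreated extract with neutralised extract and a lactic acid control at matching pH to identify acid killing.
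5. Plate on nonselective agar with and without 0.1% sodium pyruvate. Higher counts with pyruvate indicate injured survivors.

If washing restores agreement, keep it in your protocol. Otherwise, use colony counts to quantify killing and report the stain as membrane damage, checking under the microscope for clumps, which also lower counts.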